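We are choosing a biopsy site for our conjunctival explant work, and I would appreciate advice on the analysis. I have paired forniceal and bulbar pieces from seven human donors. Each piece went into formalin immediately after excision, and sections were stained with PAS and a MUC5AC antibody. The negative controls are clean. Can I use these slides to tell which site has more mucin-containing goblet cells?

Yes, counting will answer that. Staining misleads when it is taken as proof of continuing synthesis after days in culture, where mucin can linger although MUC5AC transcription has faded. Your pieces were fixed at excision, so they show the goblet cells as they were in the donor.

Mask the site labels, sample several well-oriented, widely spaced sections per piece, and count positive cells per millimetre of basement membrane. Average within each piece, then report the paired difference between sites with its confidence interval, treating the donor as the unit.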